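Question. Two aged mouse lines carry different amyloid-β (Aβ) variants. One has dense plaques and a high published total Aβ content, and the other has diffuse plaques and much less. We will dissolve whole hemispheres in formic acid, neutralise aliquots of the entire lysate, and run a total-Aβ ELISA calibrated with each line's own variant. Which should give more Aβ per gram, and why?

Model answer. Unequal antibody binding to the variants is the obvious worry, but the matched calibrators account for it.

The samples also package their target differently, which can distort a comparison if preparation keeps one physical form and rejects another. In saline extracts spun at 16,000 g, dense cores should mostly sediment while diffuse plaques probably disperse. The poorer brain can then yield more aggregate signal, an order that can reverse at 100,000 g.

Such a reversal requires a discarded fraction, and this plan has none. Formic acid dissolves both kinds of deposit, and the entire lysate is sampled. The dense-plaque line should therefore read higher, in keeping with its total content. Assay as planned, read each sample against its own calibrator, correct for dilution and divide by tissue mass.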